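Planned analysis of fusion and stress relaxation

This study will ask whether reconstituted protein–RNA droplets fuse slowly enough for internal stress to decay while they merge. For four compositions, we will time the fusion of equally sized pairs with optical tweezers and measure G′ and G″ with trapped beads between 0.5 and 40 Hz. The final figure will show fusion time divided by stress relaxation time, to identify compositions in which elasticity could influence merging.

Some reconstituted condensates have two relaxation times, fivefold or more apart, and an inverse crossover frequency closer to the shorter. This occurs when the fast mode's viscosity passes roughly a quarter of the slow mode's. If our droplets behave this way, using the crossover would inflate our ratio and could make elasticity seem irrelevant.

We will therefore fit both moduli jointly, with ω = 2πf:

G′ = Σ ηᵢτᵢω²/(1 + ω²τᵢ²)

G″ = Σ ηᵢω/(1 + ω²τᵢ²)

We will compare one term with two, tabulating the slow time τ₁ with its confidence interval, the fast time τ₀, and η₀/η₁. Bead tracking will check the summed viscosity.

Next, we will refit without the lowest two frequencies. If τ₁ moves, or 1/τ₁ lies below our lowest ω, we will extend the sweep downward or mark that time as apparent for our window.

The crossover will serve wherever one term suffices or a tightly determined τ₁ agrees with it. Wherever two terms fit clearly better and give a much longer time, we will divide fusion time by τ₁.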